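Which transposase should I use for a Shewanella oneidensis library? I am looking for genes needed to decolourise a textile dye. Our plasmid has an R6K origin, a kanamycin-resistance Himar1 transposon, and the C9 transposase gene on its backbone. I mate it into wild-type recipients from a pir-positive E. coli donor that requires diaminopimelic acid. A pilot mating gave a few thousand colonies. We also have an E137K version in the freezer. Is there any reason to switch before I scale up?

Stay with C9. Its activity can become a liability when transposase and transposon must persist together on a replicating plasmid while a transformant is expanded. Leaky expression may then destroy the plasmid or damage essential genes, generation after generation. That is the reasoning behind using E137K with promoter and riboswitch control in Chlamydia, or wherever C9 transformants dwindle.

Your origin is R6K, which needs the Pir protein to replicate. Wild-type Shewanella does not supply it, so this is a suicide vector. Each recipient has a short opportunity to acquire an insertion before the plasmid is lost. High activity helps, and a weaker enzyme would probably just give you fewer colonies.

Carry on in the usual way:

1. Grow the donor with diaminopimelic acid and plasmid selection, and grow the recipient separately. Wash the cells to remove antibiotic.

2. Set up several independent matings on medium containing diaminopimelic acid, using your pilot conditions. Avoid extended outgrowth, which multiplies siblings.

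3. Plate on kanamycin without diaminopimelic acid to select insertions and remove the donor. Plate each parent alone as well, and confirm that neither grows.

4. Check a sample of colonies by PCR. They should contain the transposon and lack the backbone, which helps rule out integration of the whole plasmid.

5. Scrape the colonies from each mating, mix them thoroughly, and freeze aliquots with glycerol.

6. Sequence the transposon-chromosome junctions and count distinct sites. Colony totals overstate diversity because some colonies share an insertion.

7. Add independent matings until the site count levels off, and subsample your reads to confirm that sequencing depth is not the limit.

You can then screen for loss of dye decolourisation. There is no need to add a riboswitch or test plasmid stability in Shewanella, because nothing in your experiment requires the recipient to keep the plasmid.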